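Can repetition rescue a measurement of loss? Certain enzymes, packed tightly on a sensor chip, seem to release their ligand too readily. Probably neighbours assemble and cleave it, and the escaping fragments register as simple unbinding. Repeating the run repeats the error.

Likewise, hydrogen bonding in triarylamine amides is calculated from a shrinking infrared band. After illumination, radicals shrink it as well, probably by clustering with neutral molecules, so every spectrum overstates bonding. In both cases two processes feed one decline, and averaging can't separate them.

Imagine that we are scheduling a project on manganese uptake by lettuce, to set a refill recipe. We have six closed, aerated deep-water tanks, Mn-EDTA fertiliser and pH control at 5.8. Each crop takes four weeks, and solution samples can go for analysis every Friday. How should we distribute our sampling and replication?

Those Friday samples would trace a decline, just as the chip and spectrometer do, with uptake as only one possible contributor. For reasons not yet established, between none and more than half of the manganese leaving solution isn't in the plants, even where it is chelated, pH is steady and other nutrients add up. Six tanks might agree beautifully on twice the true demand.

Put the replication into harvests. From every tank, schedule drying, weighing and analysis of young leaves, mature leaves and roots, making eighteen samples per crop. Sum mass times concentration, without writing any remainder into the root column. Until those results arrive, depletion is an upper limit that no fixed deduction can turn into uptake.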